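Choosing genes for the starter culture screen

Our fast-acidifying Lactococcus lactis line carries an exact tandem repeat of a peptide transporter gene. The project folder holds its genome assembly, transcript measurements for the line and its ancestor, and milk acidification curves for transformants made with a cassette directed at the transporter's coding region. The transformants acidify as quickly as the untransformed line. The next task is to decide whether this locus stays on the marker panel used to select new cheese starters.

Keep the locus under consideration until you know which copy each transformant lost. Knockouts of identical copies can be recovered at very different rates, so the whole collection may retain the copy that matters.

1. Read the sequence upstream of each copy. The first usually keeps its native promoter region, while the second follows the new junction. A strongly transcribed gene pointing into it, with no terminator between, could drive it much harder.

2. Compare transcript with gene dosage. An extra copy predicts roughly double the ancestral level, so a far larger rise warns that the copies may differ.

3. Assign every insertion. Pair a primer beyond the insertion site with one outside the repeat for the first copy, or one spanning the junction for the second. Confirm that the repeat survives. Finding one intact and one interrupted gene does not tell you which is which.

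4. Tally about twelve clones from separate transformations, because colonies from one culture may be siblings. If a copy is never hit in n clones, its share q has a 95% upper bound of 1 − 0.05^(1/n), or 22% for twelve. If both mutants appear, compare their acidification directly.

5. Change tactics when recovery is one-sided. A 95% chance of finding the absent mutant takes ln(0.05)/ln(1 − q) clones, which is 299 at 1%, and q could be zero. A homology arm specific to that position is reasonable but unproven, so map its products too.

6. Assess the untouched copy with reporters carrying no promoter, the native promoter, and the junction plus that promoter. Record growth, since a burdensome construct distorts the comparison.

For the panel decision, normal acidification clears only the disrupted copy, within the assay's resolution. Excess transcript and a stronger junction reporter support keeping the locus, although only disruption can prove the second copy necessary. Do not record an unrecovered knockout as lethal.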